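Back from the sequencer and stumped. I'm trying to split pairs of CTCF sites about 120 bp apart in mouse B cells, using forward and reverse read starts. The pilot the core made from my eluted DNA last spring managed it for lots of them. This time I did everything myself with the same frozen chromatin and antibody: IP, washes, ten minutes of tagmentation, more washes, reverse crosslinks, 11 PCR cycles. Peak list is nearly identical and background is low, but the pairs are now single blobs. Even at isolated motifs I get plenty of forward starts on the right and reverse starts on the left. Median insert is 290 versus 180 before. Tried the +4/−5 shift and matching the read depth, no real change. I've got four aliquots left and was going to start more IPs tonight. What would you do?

I'd change the library prep before using more aliquots, because on-bead tagmentation is very likely the problem. Your matching peaks and low background say the IP worked. The core probably ligated adapters to your eluted DNA, so each fragment spanned a bound site, giving forward starts on the left and reverse starts on the right. Tn5 cuts within the captured chromatin and probably holds the pieces together through washes, so fragments lying wholly beside the site get sequenced too. That would explain your wrong-side starts, which neither shifting nor depth matching can fix.

The longer inserts probably add to the blur. Tagmentation needs two insertions, which can favour longer chromatin, and your bead cleanup may have lost short products. At 290 bp, many fragments cover both sites. More Tn5 is unlikely to help much with the blur or restore the strand pattern.

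Before starting, replot both datasets around isolated motifs using only 100 to 200 bp inserts. Subtract background and calculate (forward starts left of the motif + reverse starts right of it)/(all starts in the window). Near 1 means clean separation, and 0.5 means complete mixing. If the pairs return, size was the main issue and you may rescue some data. If wrong-side starts persist, it's the tagmentation, so use coverage summits for this batch and report the pairs as unresolved. Don't judge by motif-spanning fragments alone, since selecting them forces the expected pattern.

Tonight, set up one aliquot with the same IP and washes, and keep three frozen. Skip Tn5, elute, reverse crosslinks at 65°C overnight, treat with RNase and proteinase K, and purify. Ask the core for their exact kit and cleanup ratios, or hand them the DNA. Otherwise, use a low-input ligation kit with 1 to 10 ng, diluted adapters and about 10 to 12 cycles, keeping short inserts. Also reverse a little input and check its size against last spring's. Aim for inserts near 180 bp, or a library around 300 bp with adapters.

Sequence paired-end and confirm that the pilot's resolved pairs split again before committing the rest. If you need pairs that even the pilot couldn't separate, spend the remaining aliquots on ligation-based ChIP-exo or ChIP-nexus, both of which work well for CTCF.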